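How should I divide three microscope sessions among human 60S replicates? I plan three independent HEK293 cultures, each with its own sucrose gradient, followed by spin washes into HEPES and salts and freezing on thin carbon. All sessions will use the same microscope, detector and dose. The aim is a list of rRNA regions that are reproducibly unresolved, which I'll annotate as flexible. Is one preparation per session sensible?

Variation between sessions is the usual objection, but your fixed imaging setup largely answers it. Notice, though, that every replicate goes through the same washout. Repetition can't expose harm done by a shared step, and if that step removes a stabiliser, the same exposed parts may give way each time.

In your workflow, the washes take out sucrose. Isolated 60S subunits can then clump or lose order in their outer rRNA, possibly through contact with the concentrator or the air–water interface. Carbon doesn't guarantee protection, and the core can still reach 2 Å. Three maps could agree beautifully on a list that is too long.

One preparation per session is fine once you keep the sucrose in. Dilute each pool sixfold to a final 12%, concentrate to roughly 2 µM, and dilute tenfold at plunging to give 1.2%. That figure is a starting point, so split the first pool and reserve some of its session for a portion prepared with somewhat more sucrose. Match the particle counts, filter both maps to about 6 Å, and look for weak regions grouped on one face. Strike from your list anything that extra sucrose brings back, and use the better condition for the remaining sessions.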